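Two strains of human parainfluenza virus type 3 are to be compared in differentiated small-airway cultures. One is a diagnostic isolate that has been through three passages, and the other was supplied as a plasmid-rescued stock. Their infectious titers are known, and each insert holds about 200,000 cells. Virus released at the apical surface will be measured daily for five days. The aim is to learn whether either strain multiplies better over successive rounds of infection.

The natural first choice is to give both viruses an MOI of 0.01. To see why that can mislead, consider what each cell receives.

Suppose a stock contains r defective interfering particles per infectious unit. Titration does not count them, and passage can increase r. At an MOI of m, cells receive an average of r × m such particles. If these land randomly and independently, the Poisson probability of receiving none is exp(−r × m). The share of initially infected cells that also get one is therefore 1 − exp(−r × m).

Taking r = 20 purely for illustration gives about 2% at 0.001, 18% at 0.01 and 86% at 0.1. Interference can thus be appreciable at the customary dose. It should also fade with dilution, whereas an inherent growth defect should remain. Varying the dose separates the two.

Accordingly, infect at all three MOIs, fixing 0.001 ahead of time as primary. Use one culture batch and no fewer than three inserts per strain and dose. With 200,000 counted cells, add 200, 2,000 or 20,000 infectious units. Small inocula sometimes fail, so if any lowest-dose insert stays uninfected, move both strains to about 0.003.

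Next, test for a strain-by-dose interaction in log titers, accounting for repeated sampling. Superimpose each strain's curves, looking for peaks that drop when they should merely arrive sooner. Separation at every dose before the plateau favors a strain effect. Separation and flattening only at higher doses indicate probable stock interference. Separation only at the lowest may be a true difference in spread.

Follow up suspected interference by measuring genome-to-infectivity ratios or defective genomes, then see whether an independent stock removes the deficit at the lowest and highest doses.

Because r is unknown and experimental support is limited, 0.001 is a starting point for the series to verify. Single-cycle work requires a high MOI and must depend on direct stock checks.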